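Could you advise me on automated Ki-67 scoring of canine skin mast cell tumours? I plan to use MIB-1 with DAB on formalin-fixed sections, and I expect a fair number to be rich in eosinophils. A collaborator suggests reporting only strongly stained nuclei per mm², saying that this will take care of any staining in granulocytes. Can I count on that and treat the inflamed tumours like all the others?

No, although it is worth trying. In these tumours, strong nuclei per mm² follow manual hotspot scores better than percent positive does. But that is also true without marked inflammation, so it does not show that granulocyte bias has gone. Granulocytes are typically weak or unstained, but reactive stromal cells label too, and a strong-only count loses paler proliferating tumour cells.

Measure mean DAB in nuclear centres from 0 (darkest) to 255, starting with below 70 as strong and up to 170 as positive. Record inflammation as marked when inflammatory cells exceed 10% of tumour cells, and keep analyses with and without those cases. Unless a marker confines your count to mast cells, flag them as unreliable, along with tumours rich in reactive stroma.

Before the batch, identify about 100 software positives on a few inflamed slides, noting their intensity. If nearly all are tumour cells, count all positives. If many are other cells but few of those are strong, report your collaborator's measure beside the usual ones. If other cells are common among strong nuclei, or you cannot identify them, try KIT and Ki-67 double labelling.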